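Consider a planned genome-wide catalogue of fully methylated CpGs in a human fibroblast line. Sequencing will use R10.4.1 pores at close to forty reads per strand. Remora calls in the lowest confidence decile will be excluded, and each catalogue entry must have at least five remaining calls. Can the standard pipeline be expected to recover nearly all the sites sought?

Let a site have n reads, each giving one methylation call. If the filter rejects a fraction d at that site, the number left is k = n(1 − d). The filter costs us the site when n is at least five and k is below five.

The threshold fixes the rejected fraction at 0.1 over the whole genome, but it does not fix d at any one site. Estimating k as 0.9 times mean depth therefore misleads wherever rejected calls concentrate. That happens in CpG islands and promoters, and unmethylated sites go missing especially often. For such targets, one must compare n and k site by site and count the losses in each genomic context.

Now restrict attention to the sites this catalogue seeks. With n = 40, a site fails only if more than 35 calls are rejected. Sites with fewer reads have less margin, but fully methylated CpGs are barely affected by the filter in deep human data, and almost all are recovered. Missing unmethylated sites would never have been entries anyway.

Use the standard filter and five-call minimum, and build the catalogue as planned.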